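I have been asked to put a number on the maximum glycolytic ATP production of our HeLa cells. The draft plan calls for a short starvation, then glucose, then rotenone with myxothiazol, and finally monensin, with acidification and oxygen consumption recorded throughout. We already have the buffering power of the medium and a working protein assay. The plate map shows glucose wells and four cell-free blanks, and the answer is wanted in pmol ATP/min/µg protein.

What would these cells read if they had no sugar to ferment? Theory says zero, but after these drugs they can show about a sixth of the glucose value. My blanks would miss acid that comes from cells, and the respiratory correction is zero once respiration stops.

So I will add glutamine-only and pyruvate-only wells with identical starvation, injections and timing. For the post-monensin readings, I will subtract the blank, divide acidification (mpH/min) by that medium's buffering power (mpH/pmol H⁺), count one ATP per proton and normalize to protein.

Calling the glucose result G and each sugar-free result B, I will report G, B and B/G. I must label B as apparent capacity, since its source is unknown and it doesn't show that either fuel supports glycolysis. I will also calculate G − B within each independent experiment to see how far G might be overstated. That is only a sensitivity estimate, because the background may differ with glucose present.

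The one-sixth figure has little evidence behind it, so my own wells must supply the number.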